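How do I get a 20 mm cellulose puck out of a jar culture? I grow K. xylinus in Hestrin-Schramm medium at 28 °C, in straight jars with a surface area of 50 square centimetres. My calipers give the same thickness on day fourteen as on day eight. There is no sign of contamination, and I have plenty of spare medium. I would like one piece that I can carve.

The natural first move is to pipette a little medium onto the floating pellicle every day. That restarts production, but even a 1 mm layer can put the increasingly heavy pellicle under. A new film grows overhead every few days, leaving something like a stack of pancakes.

Start a fresh jar with woven stainless mesh secured level at the fill line, so the meniscus touches it and the first pellicle knits into the holes. Buy an aperture of about 1 mm. Fine 0.2 mm mesh looks easier to peel from, but nothing attaches to it. Coarse 2 mm mesh clings so tightly that you lose more puck. Treat those sizes as a rough guide and check attachment with your strain.

When the pellicle has formed, add 5 mL on top daily without moving the mesh. Leave headspace and allow three to four weeks of feeding, measuring as you go. Should liquid pockets appear, check the grip first and cut the feed if puddles persist. Before carving, wash the puck and slice down one edge. Stripes are normal, provided they do not slip apart.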